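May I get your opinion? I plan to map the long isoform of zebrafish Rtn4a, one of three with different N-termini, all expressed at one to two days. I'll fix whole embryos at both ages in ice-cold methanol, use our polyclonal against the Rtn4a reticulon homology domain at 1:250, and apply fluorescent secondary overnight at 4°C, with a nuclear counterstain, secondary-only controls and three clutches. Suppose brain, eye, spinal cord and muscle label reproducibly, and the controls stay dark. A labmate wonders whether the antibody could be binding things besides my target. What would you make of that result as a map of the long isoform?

Whole-mount immunostaining works as a map when the antibody recognises something unique to the protein of interest. That holds for a single gene product with distinctive epitopes, but reticulons are built differently. The Rtn4a isoforms have different N-termini joined to the same C-terminal reticulon homology domain. An antibody against that domain should therefore recognise all three, even if it is perfectly specific for Rtn4a.

This overlap would be negligible only if the long isoform supplied nearly all the antigen in every labelled tissue. All three are expressed at these ages, so that cannot be assumed. Bright muscle, for example, could contain only a shorter form.

The labmate's concern about other proteins is a separate, smaller uncertainty. The domain is conserved in Rtn4b and other reticulons, making cross-reaction plausible, and dark secondary-only controls say nothing about what the primary binds. Indiscriminate sticking is a less compelling explanation for a reproducible anatomical pattern. Even eliminating both possibilities would leave the isoform ambiguity intact.

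The result would therefore be, at best, a map of combined Rtn4a isoforms, and none of the four tissues could be assigned to the long form from it. Mapping that form requires an antibody against its unique N-terminal sequence, validated by loss of staining in embryos lacking that isoform, or an endogenous tag in a long-specific exon. In situ hybridisation against that exon would provide a quicker transcript map. A Western blot could separate the isoforms by size, but would not identify which one produces the staining in each tissue.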